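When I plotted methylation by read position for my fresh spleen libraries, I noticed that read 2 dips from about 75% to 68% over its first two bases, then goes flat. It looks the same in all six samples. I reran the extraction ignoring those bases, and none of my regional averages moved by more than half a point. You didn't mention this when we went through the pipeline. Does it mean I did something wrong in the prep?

No, your prep is fine. That dip is a familiar end-repair artefact in paired-end bisulfite libraries. When fragment overhangs are filled in, the polymerase uses unmethylated cytosines, which then convert and read as unmethylated whatever the original state was. In a directional library, those bases fall at the start of read 2, which is why all six samples look alike.

Ignoring them is the standard fix, so keep your rerun as the final version. In Bismark's methylation extractor, the setting is --ignore_r2 2, and there's no need to realign or remake anything. A shift of half a point or less is what you'd expect when so few calls are affected.

Use the same setting for all six samples, note it in your methods and save the plots with your QC. Check the same plot whenever you change kits, since the number of bases to ignore can differ. For these libraries, you can carry on with the analysis.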